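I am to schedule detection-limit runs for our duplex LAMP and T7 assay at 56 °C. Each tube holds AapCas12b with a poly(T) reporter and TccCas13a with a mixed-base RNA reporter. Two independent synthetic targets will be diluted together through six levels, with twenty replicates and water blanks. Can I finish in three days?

Every positive tube would have both enzymes active among both reporters. When two activities always switch on together, either could be making the other's signal unnoticed. Here, activated AapCas12b can cleave mixed-base RNA, so I might credit TccCas13a with sensitivity it lacks. Blanks leave Cas12b inactive and would not warn me.

Labs differ on whether this produces false signals, so the first morning goes to running abundant Cas12b target alone in the full mixture. If the RNA channel matches the blank, the replicates can follow. If it lights, TccCas13a is restricted to an internal control, and the second target moves to HheCas13a with 1 µM poly(U), which AapCas12b spares. In that case I will postpone the replicates until primer and guide screening gives a usable one-pot HheCas13a signal.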